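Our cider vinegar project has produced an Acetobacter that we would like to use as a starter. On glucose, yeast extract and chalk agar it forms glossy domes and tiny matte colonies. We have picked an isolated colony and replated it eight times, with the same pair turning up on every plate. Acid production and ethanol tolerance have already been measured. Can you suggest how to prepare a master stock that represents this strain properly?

A well-isolated colony can descend from more than one cell. Two closely attached organisms may pass through all eight platings together, so regard your starter as a possible mixture.

Before making the master stock:

1. Fingerprint at least three separately grown cultures by BOX-PCR. Look for disagreement beyond one band.
2. Most importantly, suspend a colony in buffered sodium deoxycholate and vortex for five full minutes at top speed. Screen dilute concentrations against a no-detergent tube, keeping one that both types tolerate. Otherwise, selective killing could pass for purity. That comparison also checks whether detergent helps, which is unproven for vinegar bacteria.
3. Plate serial dilutions for a week or more, then take several glossy and several matte colonies.
4. Verify that each line's offspring retain one morphology and fingerprint. Identify the lines by 16S and housekeeping genes, remembering that distinct strains may both be the same Acetobacter species.

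Bank true-breeding, genetically different lines separately, and repeat the acid and ethanol tests. Consider a single dimorphic strain if they match genetically, especially if both forms return after dispersal.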